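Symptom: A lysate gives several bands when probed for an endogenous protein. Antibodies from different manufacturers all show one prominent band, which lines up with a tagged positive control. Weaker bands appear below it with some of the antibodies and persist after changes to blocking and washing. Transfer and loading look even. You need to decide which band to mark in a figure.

Possible cause: Any of these bands could be the target. Products raised against overlapping regions may share a prominent cross-reaction, regardless of manufacturer. A tag can slow the control disproportionately, placing it beside that wrong band.

Main test: Blot equal amounts of parental and knockout or knockdown lysate with every antibody, having confirmed depletion yourself. Score each band separately, including the weakest. Use material rich in the target's mRNA.

Supporting checks: Compare the immunogens and add an antibody to an unrelated region. Run untagged, tagged and empty-vector transfections together, probe for the protein itself, and take the expected position from the untagged lane.

If no clean knockout exists, try a species that differs within one immunogen, enriching the target if it is scarce. The true band should be lost with that antibody and retained with one against a conserved region.

Resolution: Mark the band that declines on depletion, appears with unrelated antibodies and matches the untagged protein. Without that evidence, give apparent sizes only. Skip the extra work if a verified knockout already identifies the band for your antibody and sample type.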